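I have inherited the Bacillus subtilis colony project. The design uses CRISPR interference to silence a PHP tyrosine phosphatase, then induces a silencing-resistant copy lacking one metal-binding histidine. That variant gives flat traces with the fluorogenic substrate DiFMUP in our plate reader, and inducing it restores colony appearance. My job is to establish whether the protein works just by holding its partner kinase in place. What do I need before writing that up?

Ordinarily I would read flat traces plus rescue as scaffolding, but an active site too damaged for DiFMUP might still process the kinase. Evidence for such mismatches is limited, so I'll check directly. I'll give the variant two hours with phosphorylated kinase, run wild type alongside, and blot. Phosphotyrosine per total kinase, divided by the no-enzyme value, must stay near one. If it falls, catalysis could explain our rescue. I'll then mutate the catalytic arginine, validate that protein the same way, and propose scaffolding only if it rescues while cellular kinase remains hyperphosphorylated.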